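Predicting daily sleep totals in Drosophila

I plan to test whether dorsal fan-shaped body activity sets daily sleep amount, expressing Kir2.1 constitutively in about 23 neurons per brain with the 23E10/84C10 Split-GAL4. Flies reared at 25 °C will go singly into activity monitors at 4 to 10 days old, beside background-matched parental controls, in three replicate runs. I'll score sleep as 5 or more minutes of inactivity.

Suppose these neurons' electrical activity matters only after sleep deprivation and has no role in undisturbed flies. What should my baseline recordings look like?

Your Kir2.1 flies should sleep about as much as both parental controls. Expect overlapping daily totals, similar bout numbers and lengths, and the usual profile of a midday siesta and consolidated night sleep, with waking around dawn and dusk. Small differences may appear in individual runs, but the silenced flies should not fall consistently above or below both parents.

Kir2.1 holds neurons at a negative membrane potential and suppresses their firing. If that firing matters only after deprivation, removing it takes away nothing that an undisturbed fly uses to set its sleep.

Because expression is constitutive, you might wonder whether it could kill these cells or disturb their growth, and change sleep that way. That would require both substantial damage and some contribution to baseline sleep that does not depend on their activity. Neurons generally survive Kir2.1 expression and keep their main projections, and even losing these few cells would chiefly remove an output that you have supposed is dispensable at baseline. It gives little reason to expect a shift.

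The role you describe would appear only when you challenge the flies. After a night of deprivation, controls should sleep more than their own baseline the following morning, while the silenced flies should show a weaker rebound if these neurons drive recovery. Until then, the three genotypes should look essentially alike.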